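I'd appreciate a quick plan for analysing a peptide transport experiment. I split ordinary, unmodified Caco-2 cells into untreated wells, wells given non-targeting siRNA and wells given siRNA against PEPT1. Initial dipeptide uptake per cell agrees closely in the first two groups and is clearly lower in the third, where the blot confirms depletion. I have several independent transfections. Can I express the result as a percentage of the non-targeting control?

Yes, you can. That calculation understates a protein's contribution when the control is already impaired, as can happen in a tagged or conditionally regulated line. Your cells were never engineered, and the non-targeting wells transport as well as untreated ones, so your control represents normal activity.

For each transfection, calculate 100 × knockdown uptake/non-targeting uptake. Summarise those percentages across independent transfections with a confidence interval, and show the absolute rates beside them. Report the result as the percentage of normal uptake remaining at this level of PEPT1 depletion.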